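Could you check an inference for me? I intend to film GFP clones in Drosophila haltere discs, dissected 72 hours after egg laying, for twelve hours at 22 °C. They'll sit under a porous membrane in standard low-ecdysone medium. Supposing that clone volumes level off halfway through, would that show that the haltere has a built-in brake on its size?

You would be crediting the organ with a limit seen only in a dish. Explants lose the body's help in disposing of inhibitory substances, and the resulting slowdown can pass for a developmental programme.

Wing discs of this age can falter in that medium, probably because of adenosine, which larvae break down. I can only suspect the same of halteres, but it would make their growth potential look too small.

Borrow the remedy reported for young wing discs, which is adenosine deaminase at about 8.3 ng/ml. Culture siblings with enzyme or vehicle from dissection, and compare late volume growth and mitoses, titrating if necessary. Longer growth with the enzyme would show that the medium set your plateau. Skip methoprene, which reportedly gave wing discs no benefit, and run this comparison before invoking either an internal brake or a lack of insulin.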